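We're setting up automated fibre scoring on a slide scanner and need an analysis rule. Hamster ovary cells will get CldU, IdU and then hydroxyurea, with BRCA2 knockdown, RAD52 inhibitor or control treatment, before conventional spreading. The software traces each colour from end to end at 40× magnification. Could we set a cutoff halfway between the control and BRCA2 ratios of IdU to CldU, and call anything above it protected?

You'd be calibrating on complete removal and applying the scale to something that may be removed by halves. A positive control only shows that an assay detects that control's kind of damage, and an end-to-end trace stays the same as long as anything spans the distance.

Without BRCA2, both nascent strands disappear and tracts shrink. With RAD52 inhibited, at least in the fibroblasts examined, one labelled strand apparently remains. If hamster cells behave similarly, your controls would separate beautifully while the software labelled degraded forks as protected, wherever you put the cutoff.

The repair belongs at the bench, where S1 nuclease can cut away the residual strand and give the scanner a length change to find. For every condition, permeabilise paired dishes and incubate for 30 minutes at 37°C, one with 20 U/mL S1 and one with buffer, before spreading. Include cultures stalled with 50 µM mirin to test dependence on MRE11. Then replace the single cutoff with comparisons against identically processed controls across independent experiments. Have the software flag S1-dependent, mirin-rescued shortening as probable hidden degradation, and withhold "protected" unless the digested tracts also keep their length.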